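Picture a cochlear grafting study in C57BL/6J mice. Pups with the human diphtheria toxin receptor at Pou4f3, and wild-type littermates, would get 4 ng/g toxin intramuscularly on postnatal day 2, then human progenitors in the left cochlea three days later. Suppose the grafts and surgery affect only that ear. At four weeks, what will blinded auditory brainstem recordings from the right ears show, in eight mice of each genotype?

Let's start with where the toxin goes. An intramuscular dose circulates to both ears, so the right ear is ungrafted but still exposed. In receptor-bearing pups, Pou4f3 drives the human receptor in hair cells, which take up toxin, stop making protein and die over the following days. The limited regeneration possible in neonates will not restore hearing.

Could the wild types be damaged too? Their version of the receptor binds the toxin very poorly, making mouse cells roughly a thousandfold or more resistant. Off-target injury is conceivable at much higher exposure, but a single 4 ng/g dose should leave their hearing intact. We might also consider the age-related hearing loss of C57BL/6J mice, but that develops over months, beginning at high frequencies, and should be slight at four weeks.

So we expect a clear separation in the right ears. The eight receptor-bearing mice should be profoundly deaf, with responses absent or detectable only near the equipment's limit, typically around 90 dB SPL. The eight wild types should have normal waveforms and thresholds, roughly 20–40 dB SPL at their best frequencies. These recordings confirm the lesion and provide the ungrafted comparison for the left ears.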